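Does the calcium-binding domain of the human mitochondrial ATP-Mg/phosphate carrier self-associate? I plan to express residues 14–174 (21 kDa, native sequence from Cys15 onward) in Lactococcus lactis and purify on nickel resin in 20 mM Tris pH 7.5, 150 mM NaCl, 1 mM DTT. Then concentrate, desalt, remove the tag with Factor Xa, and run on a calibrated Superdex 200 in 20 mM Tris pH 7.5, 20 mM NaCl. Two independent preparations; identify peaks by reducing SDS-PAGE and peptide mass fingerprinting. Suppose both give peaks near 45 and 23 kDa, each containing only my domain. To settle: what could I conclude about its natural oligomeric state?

The two peaks fit a dimer and monomer of a 21 kDa domain, but what holds the dimer together matters. Your construct retains Cys15, near the terminus and probably exposed. The 1 mM DTT offers limited protection, since it oxidises in air, faster with traces of nickel, and desalting removes it. Concentrated protein then sits through Factor Xa cleavage and gel filtration at pH 7.5 without reductant, which could readily link a substantial fraction of chains by a disulphide.

Your checks would miss this. Reducing SDS-PAGE breaks the bond, routine fingerprinting identifies the same protein in both peaks, and a second preparation repeats the same chemistry. Two resolved peaks also imply slow exchange, which suits a covalent link. An extended monomer could elute early, but that explains a clean doubling less well.

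You therefore couldn't conclude that the domain naturally dimerises. The likeliest reading is a monomer plus a disulphide dimer formed during purification. Run both peaks on non-reducing SDS-PAGE after blocking free thiols with N-ethylmaleimide, then repeat gel filtration on reduced protein with fresh DTT or TCEP and 150 mM NaCl, and test a Cys15Ser mutant. I expect the 45 kDa peak to collapse. If it persists, confirm its mass by multi-angle light scattering, with and without calcium, remembering that the intact carrier may behave differently.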